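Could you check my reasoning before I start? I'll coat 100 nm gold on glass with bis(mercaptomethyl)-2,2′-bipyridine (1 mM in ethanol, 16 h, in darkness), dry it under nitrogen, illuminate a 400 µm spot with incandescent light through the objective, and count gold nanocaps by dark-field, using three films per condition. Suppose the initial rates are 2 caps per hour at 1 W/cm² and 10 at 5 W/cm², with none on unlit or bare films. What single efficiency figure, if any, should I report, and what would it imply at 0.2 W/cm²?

I first want to know whether the lamp could be moving gold simply by warming it. A 400 µm diameter spot covers 1.26 × 10⁻³ cm², so it receives 1.26 mW at 1 W/cm² and 6.3 mW at 5 W/cm². Gold reflects most incandescent light, and if roughly a tenth is absorbed, conduction into the glass alone limits the rise to about 1 K at the higher setting. The gold spreads the heat further. I would need something like tens of degrees to turn an undetectable dark rate into ten caps per hour, so heating is an unlikely explanation.

Next I ask whether one number describes both rates. Five times the irradiance gives five times the rate, and the unlit films put the intercept at zero. Because these are initial rates, later depletion of favourable sites shouldn't distort the slope.

I would therefore report about 0.44 caps per joule of incident light, from two caps per 4.5 J delivered each hour. That is an apparent efficiency for this lamp spectrum and coating, with irradiance measured at the sample. At 0.2 W/cm², continued proportionality implies an initial 0.4 caps per hour in the same spot, or one every 2.5 hours on average.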